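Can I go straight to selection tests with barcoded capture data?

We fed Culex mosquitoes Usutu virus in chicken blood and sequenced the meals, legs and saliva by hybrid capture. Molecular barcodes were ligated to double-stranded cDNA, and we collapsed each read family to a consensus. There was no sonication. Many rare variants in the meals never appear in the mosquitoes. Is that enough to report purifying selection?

Best answer: First establish that those input variants were real. Your barcodes correct errors made after tagging. If a guanine was oxidized in blood and miscopied during reverse transcription, the whole read family will agree on a false G>T. Such calls vanish in the mosquito because they were never inherited mutations, which can resemble selection.

Downsample to equal numbers of read families, then make a table of all twelve substitution types for every meal and mosquito sample. Use genome orientation, and stop your software from merging G>T with C>A. Record variant counts and rates, dividing the Y bases at consensus X sites by total depth there for each X>Y.

Do rare G>T calls stand out across the genome in some or all meals, but not in legs or saliva? Then switch to a clean meal from that stock, or sequence the stock. If neither exists, drop G>T within the affected frequency range from every sample, marking those calls uncertain, and run your tests both ways.

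The blood explanation rests on little direct evidence, so skip filtering if your spectra look alike.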